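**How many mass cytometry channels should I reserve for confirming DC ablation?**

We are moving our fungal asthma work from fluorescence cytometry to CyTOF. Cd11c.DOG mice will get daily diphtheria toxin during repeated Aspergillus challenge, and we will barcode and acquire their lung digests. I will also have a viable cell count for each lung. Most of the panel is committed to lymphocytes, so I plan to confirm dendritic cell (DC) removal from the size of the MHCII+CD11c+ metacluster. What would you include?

Reserve enough channels to split that metacluster. With daily CD11c-directed depletion in this model, conventional DCs decline while CD64+ inflammatory DCs rise above control levels. Both express MHCII and CD11c, so their combined count does not fall even when the toxin works. A merged CD11b+ DC cluster has the same weakness. Changing the instrument does not change what is in the lung.

1. **Build in the subset markers.** Add XCR1, CD11b, Mgl2 (CD301b) and CD64. This matters most, because it lets you count XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs individually. CD26 is a useful extra, since the inflammatory DCs are CD26-low relative to cDC2s.

2. **Identify macrophages with MerTK and Siglec-F.** Do not label every CD64+ cluster as macrophages, or the expanding DCs will vanish from your report.

3. **Barcode the right controls into the run.** These are wild-type animals with identical fungal challenge and toxin treatment.

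4. **Calculate numbers as well as frequencies.** Multiply each subset's fraction of live single cells by that lung's viable cell count. Display both measures beside the overall DC figure.

5. **Verify that the toxin acted.** Look for the loss of cDC1s, plasmacytoid DCs and alveolar macrophages, and make sure the panel can identify all three. Expect interstitial macrophages to remain.

Avoid reading ancestry from neighbouring clusters on your map. The source of the extra CD64+ cells is unresolved. Recruitment is possible, as is a change of markers on surviving cDC2s, so a shrinking Mgl2+ cluster does not prove that all those cells died.

Persistent cDC1s and alveolar macrophages should send you back to the toxin stock, dosing and genotyping. A fall in both totals and subsets, with no CD64+ expansion, can be read at face value. If the conventional clusters shrink while the CD64+ DC cluster grows, accept that the toxin worked and publish both movements.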